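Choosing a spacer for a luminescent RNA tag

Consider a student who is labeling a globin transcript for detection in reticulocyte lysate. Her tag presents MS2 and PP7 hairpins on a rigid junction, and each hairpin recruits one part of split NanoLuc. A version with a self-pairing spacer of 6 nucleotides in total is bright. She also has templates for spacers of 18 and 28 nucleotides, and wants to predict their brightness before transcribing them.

A helix advances by base pairs, and a self-pairing spacer spends two nucleotides on each. After folding the complete tag to confirm the pairing, estimate the changes from the bright reference:

Rotation = (added nucleotides ÷ 2) × 33 degrees

Extension = (added nucleotides ÷ 2) × 0.28 nm

The 18-nucleotide spacer adds six pairs, giving about 200 degrees and 1.7 nm. The 28 adds eleven, giving about 360 degrees and 3.1 nm. Without the division, both would seem nearly aligned, and the shorter would wrongly win.

Orientation takes priority over distance. A half turn can abolish luminescence despite flexible protein linkers, whereas extra distance at the correct angle merely reduces it. The student should therefore expect 6 to be brightest, 28 to be intermediate and 18 to be near background.

These estimates are approximate and rest on one scaffold family. She can check them with a series spanning at least 20 added nucleotides, read at matched RNA amounts against reporter alone. A trough followed by recovery supports rotation, provided that the dark tags fold correctly.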